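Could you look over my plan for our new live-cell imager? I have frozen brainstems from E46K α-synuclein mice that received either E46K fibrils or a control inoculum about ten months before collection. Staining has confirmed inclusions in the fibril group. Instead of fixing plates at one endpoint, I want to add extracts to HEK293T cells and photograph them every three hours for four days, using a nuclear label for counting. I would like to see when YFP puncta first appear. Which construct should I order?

Most people would start with E46K α-synuclein–YFP, since it matches both the fibrils and the mice. You could then film four days of nothing. Your cells will double roughly every day, which may dilute slow aggregates faster than they grow, and taking more pictures cannot correct that.

Order full-length E46K,A53T α-synuclein–YFP as your main construct. The idea is that E46K lets the reporter adopt the seed's fold, while A53T makes it aggregate fast enough to be seen. Support for this is limited, so include the E46K-only construct on your first plate.

Give both lines extracts from your confirmed positives and your control-inoculated animals. At each time point, divide total aggregate fluorescence by the nuclear count. Plot each line against its own controls, because baselines can differ severalfold, and continue with whichever separates the groups best around day four. Use several animals, since responses vary widely. Finally, run a fibril titration and confirm that any original inoculum carried into a well would be far too dilute to detect.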